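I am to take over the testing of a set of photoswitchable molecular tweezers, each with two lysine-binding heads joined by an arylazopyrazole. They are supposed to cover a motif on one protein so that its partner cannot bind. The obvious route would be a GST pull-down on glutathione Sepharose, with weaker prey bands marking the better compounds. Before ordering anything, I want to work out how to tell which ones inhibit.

The beads are my main problem. Most tweezers built this way stick to glutathione Sepharose, and then the prey band tells me nothing dependable. Compounds with no usable pull-down can still weaken peptide binding in solution about tenfold or more. Resin binding is the likely explanation, although target, concentrations and readout differ too. All this comes from Importin α and Taspase 1, so with another pair I need to check.

Before trusting beads, I will incubate them without bait, with prey and either solvent or each compound at assay concentration. Yellow that survives washing, or compound-dependent prey retention, disqualifies that pull-down. Compounds that pass and cause no aggregation can stay in it.

My default screen will be fluorescence anisotropy.

1. I will put 50 nM Cy5-labelled motif peptide in PBS at 25 °C.

2. I will saturate it by titrating in partner, giving the uninhibited KD, and run solvent and free-dye controls.

3. Fresh peptide will meet 20 µM compound first, always for the same time, using 520 nm light for E or 365 nm for Z. Practical experience says tweezers fail against a tight complex that is already assembled.

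4. I will titrate partner from a stock matched for peptide and compound. I will also log intensity, remembering that tweezers quench the labelled peptide and dimming alone proves no competition.

5. I will fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F). Here S = F + x + KD, F and x are total peptide and partner, and r0 and rmax are the free and saturated readings.

6. I will rank the ratios of apparent to uninhibited KD after checking plateaus and confidence intervals, since a high R² cannot rescue an incomplete curve. Compounds I cannot separate will share a rank.

A dilute peptide may simply be an easier target than concentrated whole protein. I will therefore order the peptide for screening and confirm hits on full-length protein without resin, beginning with the biggest reproducible shift.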